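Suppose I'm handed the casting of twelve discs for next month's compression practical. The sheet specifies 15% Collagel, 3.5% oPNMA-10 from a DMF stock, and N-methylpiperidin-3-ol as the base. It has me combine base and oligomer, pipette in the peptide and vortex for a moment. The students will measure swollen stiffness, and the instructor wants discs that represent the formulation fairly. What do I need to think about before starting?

The thing that catches my eye is the peptide going in last with so little mixing. I remember that this gives weaker gels when the base is K₂HPO₄. With that salt, I would mix peptide and phosphate for at least 30 s, until clear, before letting any oligomer near them.

But my base is N-methylpiperidin-3-ol, or NMPO. In this formulation, NMPO gives comparable stiffness whether it is mixed directly or premixed with the peptide. Reordering the sheet would gain the students nothing, and I have no reason to cast extra discs to compare orders.

What I do need to plan is the calendar. Two days of ambient drying, one day at 600 mbar and three days of washing in phosphate-buffered saline add up to six days, so I should cast about a week before the class. I'll set out twelve flat-bottomed glass vials and follow the sheet as written.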